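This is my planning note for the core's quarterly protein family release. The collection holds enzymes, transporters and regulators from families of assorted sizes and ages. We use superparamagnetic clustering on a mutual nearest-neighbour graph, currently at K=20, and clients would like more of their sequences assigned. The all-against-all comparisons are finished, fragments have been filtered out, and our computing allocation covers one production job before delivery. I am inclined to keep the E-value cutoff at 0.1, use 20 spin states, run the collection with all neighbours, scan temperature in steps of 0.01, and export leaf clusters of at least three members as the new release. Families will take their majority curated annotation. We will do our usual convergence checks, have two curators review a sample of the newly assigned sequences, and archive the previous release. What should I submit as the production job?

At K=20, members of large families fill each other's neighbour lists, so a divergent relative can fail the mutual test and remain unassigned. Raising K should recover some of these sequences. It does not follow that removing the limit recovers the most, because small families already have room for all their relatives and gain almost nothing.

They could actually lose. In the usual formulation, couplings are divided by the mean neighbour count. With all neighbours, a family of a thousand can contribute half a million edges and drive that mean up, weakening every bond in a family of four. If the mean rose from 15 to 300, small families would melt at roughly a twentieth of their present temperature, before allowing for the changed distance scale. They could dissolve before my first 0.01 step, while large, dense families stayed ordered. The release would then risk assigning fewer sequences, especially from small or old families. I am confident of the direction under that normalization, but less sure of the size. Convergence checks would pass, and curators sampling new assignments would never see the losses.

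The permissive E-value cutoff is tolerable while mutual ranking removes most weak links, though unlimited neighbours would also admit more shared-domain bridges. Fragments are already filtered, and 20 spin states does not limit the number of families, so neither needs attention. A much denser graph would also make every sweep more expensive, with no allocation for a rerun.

Does the part of the release that already works need to be exposed to any of this? Clients want additional assignments, yet a fresh run at any larger K also rewires the families they already use. Those could lose members or blur into their neighbours, and a review of newcomers would show neither. A compromise K might reduce that risk, but I could not measure by how much before spending the allocation.

I will therefore lock the current memberships and labels, and collapse each family to the member with the smallest summed distance to the rest. One scripted job will cluster these representatives with the unassigned sequences, raising K through 20, 64 and all neighbours and locking each round's leaves before the next. Collapsing large families also removes many of the edges that would inflate the mean neighbour count, though I will still shrink the low-temperature steps if it rises. The curators will review additions round by round, and we will ship only the rounds that are accurate enough.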